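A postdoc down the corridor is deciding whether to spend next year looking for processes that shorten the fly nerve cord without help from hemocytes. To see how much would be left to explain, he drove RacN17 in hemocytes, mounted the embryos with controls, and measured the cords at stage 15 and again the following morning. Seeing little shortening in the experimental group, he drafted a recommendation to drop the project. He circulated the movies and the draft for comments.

The decision should wait until he has measured embryos that lack hemocytes. His embryos still have them, confined to the head, where they continue to deposit collagen IV. In that state the gut herniates, the cord deforms, and condensation nearly halts, while simple absence of the cells only reduces it. His design therefore credits hemocytes with too much and conceals the very remainder he hoped to study. I recommend the following repeat.

First, he should remove the cells with a serpent allele that blocks their formation. An early hemocyte-specific GAL4 driving UAS-hid is an alternative, but it requires its own validation. The stocks should carry a cord marker independent of GAL4 and a marked homolog for recognizing control siblings.

Second, he should stain a parallel collection at stages 13–14 and again later, counting hemocytes in every region. The head matters most, because the cord looks equally empty whether cells are gone or held elsewhere. Ideally, he would also confirm reduced collagen IV on the cord and no anterior buildup. Survivors call for stronger expression or a statement that depletion was partial, which probably makes dependence look too small.

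Third, he should look for herniation, kinks and severing at the outset and throughout each movie, report their frequencies, and treat affected embryos separately.

Fourth, he should record tail position and length every few minutes. Condensation normally starts at stage 15 with about three hours of rapid tail-to-head movement, followed by about nine hours of slower, symmetric shortening. Each phase needs an age-matched comparison.

Finally, he should calculate S = (initial length − final length)/initial length. The hemocyte-dependent share is 1 − S(depleted)/S(control), and the remainder relevant to his project is S(depleted)/S(control).

Only a small body of evidence supports this bias, and it offers no factor for repairing his current numbers. Placing the new movies beside the old ones will let him judge it himself. The dependent share will also include hemocyte jobs beyond collagen supply, such as clearing corpses.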